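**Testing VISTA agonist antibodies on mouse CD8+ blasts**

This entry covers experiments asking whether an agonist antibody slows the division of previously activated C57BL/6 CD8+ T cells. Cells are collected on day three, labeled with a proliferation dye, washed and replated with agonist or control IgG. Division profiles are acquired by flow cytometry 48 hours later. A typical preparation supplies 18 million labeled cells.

1. **After the last wash, resuspend at 3 × 10⁶ live cells/mL or higher.** This step matters most. At standard growth densities, blasts lose surface VISTA inside 24 hours, making a working agonist appear inert. Dense cells keep it for the full assay.
2. Calculate the volume limit as live cells ÷ (3 × 10⁶), in mL. Eighteen million cells allow 6 mL, including antibody additions, because those also dilute the culture.
3. Load 96-well plates equally across treatments, initially at 200 µL per well. Density requirements in larger vessels are uncertain.
4. Check viability and medium color daily, as crowded blasts feed heavily. Exchange part of the medium, maintaining volume and antibody concentration.
5. Stain antibody-free companion wells for VISTA at setup, 24 hours and 48 hours, with an isotype control. Bound agonist may hide the epitope in treated wells.
6. Reject a "no effect" result if companion wells lack VISTA, and review seeding before blaming activation.
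7. On first use, compare 0.5, 1, 2, 3 and 5 × 10⁶/mL, because the recommended minimum reflects just one laboratory's experience. Keep the lowest density giving healthy, VISTA-positive cells.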